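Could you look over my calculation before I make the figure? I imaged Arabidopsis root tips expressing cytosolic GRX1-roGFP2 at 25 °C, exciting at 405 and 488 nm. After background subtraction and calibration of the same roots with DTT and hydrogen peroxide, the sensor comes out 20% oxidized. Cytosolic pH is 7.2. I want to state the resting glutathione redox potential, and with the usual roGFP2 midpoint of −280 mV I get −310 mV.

Reporting −310 mV would probably make your roots look about 10 mV too oxidizing, because −280 mV describes free roGFP2. Although a catalyst cannot move an equilibrium, attaching glutaredoxin to the N-terminus alters the sensor protein and can lower its midpoint.

First, obtain the midpoint of your own construct. Equilibrate purified free and fused sensors side by side for 2–3 hours in degassed pH 7.0 buffers containing graded mixtures of reduced and oxidized DTT, taking −323 mV as the DTT standard potential. Measure fresh fluorescence endpoints in vitro, calculate the oxidized fraction OxD, and fit E = E°′ + 12.85 ln[OxD/(1 − OxD)]. Expect the fusion's curve to lie at more negative potentials, and accept that gap if it repeats.

If you cannot titrate, use −290 mV, bearing in mind that it rests on limited evidence. Your calculation then becomes −290 + 12.85 ln(0.20/0.80) − 59.16 × (7.2 − 7), which is about −320 mV. Put the construct, midpoint and pH in the figure legend.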